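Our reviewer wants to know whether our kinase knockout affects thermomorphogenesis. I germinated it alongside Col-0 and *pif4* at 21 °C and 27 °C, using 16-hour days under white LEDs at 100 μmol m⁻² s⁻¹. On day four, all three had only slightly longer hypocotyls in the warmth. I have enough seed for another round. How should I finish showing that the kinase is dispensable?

You cannot judge the kinase until Col-0 responds well. Long days, bright light and immediate warming together leave little response to lose. Keep your lamps, but give all plates four days at 21 °C before moving half to 27 °C for another four. Wild-type length may roughly triple, while *pif4* should barely change. Warming from germination instead calls for about 10 μmol m⁻² s⁻¹ or short days.

Pilot *cry1* too. Its percent response should exceed Col-0's now but trail it after transfer or dimming, although that prediction rests on thin evidence.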